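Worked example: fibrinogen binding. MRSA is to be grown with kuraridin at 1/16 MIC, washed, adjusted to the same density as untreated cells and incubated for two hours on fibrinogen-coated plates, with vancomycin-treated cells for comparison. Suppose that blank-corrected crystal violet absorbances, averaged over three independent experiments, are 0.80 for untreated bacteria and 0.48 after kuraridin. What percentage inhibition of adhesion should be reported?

The direct calculation is (0.80 − 0.48) / 0.80 × 100 = 40% inhibition.

This would mislead if kuraridin had simply slowed growth, leaving fewer bacteria to bind. However, 1/16 MIC is well below the inhibitory concentration, and the cells were washed and matched for density, so any difference in culture yield was removed before plating. A lingering growth effect would have to be severe to cut the signal this much in two hours without drug, which is unlikely at that dose. Binding also relies mainly on adhesins already on the cell surface.

The calculation holds: report 40% inhibition of adhesion to fibrinogen relative to untreated cells, from three independent experiments.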